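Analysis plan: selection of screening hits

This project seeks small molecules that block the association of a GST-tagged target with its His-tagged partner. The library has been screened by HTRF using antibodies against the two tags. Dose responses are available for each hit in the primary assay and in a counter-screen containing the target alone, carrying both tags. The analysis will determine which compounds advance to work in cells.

No compound will be excluded on the existing counter-screen alone. That assay still contains the target, so a real binder may lower its signal, possibly by altering association between GST-dimerised molecules.

We will first add a His-GST control. The dual-tagged target will be titrated to match the primary signal, and His-GST used at that concentration with identical antibodies and buffer. For all three dose responses, we will calculate R = 10,000 × emission at 665 nm / emission at 620 nm and percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), checking donor emission for interference.

Compounds inhibiting His-GST near their primary potency will be excluded. Those inhibiting the dual-tagged target while sparing His-GST will advance as candidate binders, alongside those flat in both controls.

Evidence for this pattern is thin, and aggregation or denaturation could mimic it. Both groups will therefore undergo SPR against GST-free target, followed by native co-immunoprecipitation normalised to recovered bait, before target activity is tested in cells.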